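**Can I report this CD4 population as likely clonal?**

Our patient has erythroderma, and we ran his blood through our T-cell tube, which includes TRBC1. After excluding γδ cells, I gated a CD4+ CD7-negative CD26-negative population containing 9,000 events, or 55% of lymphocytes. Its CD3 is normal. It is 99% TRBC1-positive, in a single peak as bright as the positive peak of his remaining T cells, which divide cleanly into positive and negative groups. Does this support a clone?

Compare your population's peak with the positive peak of the normal T cells in that tube. Yours is equally bright, so the usual reading applies and the result supports a TRBC1-restricted clone.

Staining for TRBC1 alone becomes unreliable when the subset is dim, because that pattern can be artefactual, particularly if the gate was drawn around the dim events themselves. A negative population also leaves open whether TRBC2 is expressed. Your cells are unambiguously positive, you selected them by other markers, and the internal control separates properly. With 9,000 events, 99% is comfortably beyond the customary 85% threshold. You do not need a TRBC2 stain to interpret it.

You could write: "An abnormal CD4+ T-cell population lacking CD7 and CD26 comprises 55% of lymphocytes and shows uniform TRBC1 expression, supporting clonality."

Add the absolute count by multiplying his lymphocyte count by 0.55. With erythroderma, the finding raises concern for Sézary syndrome, although the final diagnosis depends on the skin findings, morphology and the rest of the standard work-up.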